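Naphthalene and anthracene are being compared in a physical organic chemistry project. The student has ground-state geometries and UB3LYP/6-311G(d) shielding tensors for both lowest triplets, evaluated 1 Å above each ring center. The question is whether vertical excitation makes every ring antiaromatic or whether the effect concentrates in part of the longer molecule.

Start with a magnetic field along z, perpendicular to the rings. It induces currents that shield or deshield the probe, giving NICS(1)zz = −σzz from the orbital contribution. Aromatic circulation makes this negative, and antiaromatic circulation makes it positive.

Those currents depend on the electronic description. Full π-space CASSCF includes the triplet's nondynamic correlation, so take it as the reference and write:

UB3LYP value = reference value + b.

In small acenes, b is roughly +10 to +30 ppm, even with ⟨S²⟩ near 2. A large positive reference value therefore keeps its label, whereas one near zero appears antiaromatic. Anthracene's outer rings are vulnerable in this way.

Because b varies among rings and may shrink with molecular size, it cannot be subtracted as a constant. Compute the reference directly with state-optimized CASSCF-GIAO, using (10,10) for naphthalene and (14,14) for anthracene.

If that is unaffordable, use UHF's usually opposite error. Run it with unchanged geometry and basis, accept shared labels, and report modest values straddling zero together as probably nonaromatic. They are not strict bounds, and the reference itself lacks dynamic correlation.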